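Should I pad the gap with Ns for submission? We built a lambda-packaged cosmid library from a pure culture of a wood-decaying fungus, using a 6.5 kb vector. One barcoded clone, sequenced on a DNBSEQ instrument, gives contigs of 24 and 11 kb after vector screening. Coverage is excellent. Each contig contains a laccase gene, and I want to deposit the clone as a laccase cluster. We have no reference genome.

Padding would claim a linkage you have not shown. Cosmid ligation can put two fragments into one circle, separated by two full vector copies. Short reads cannot distinguish the copies, so after screening you see only two contigs. Even in a pure culture, those fragments could come from different chromosomes.

Your 35 kb becomes 41.5 kb with one vector or 48 kb with two, and both package normally.

For a quick hint, divide median vector depth by median insert depth before screening. A value near two suggests a second backbone, but this check is unvalidated and sensitive to coverage bias.

To settle it, prepare DNA from a restreaked colony and assemble long reads without removing vector. Every backbone must be spanned completely, with unique sequence on either side. Then choose an enzyme with one site per backbone and none elsewhere. One fragment supports an ordinary cosmid, while two summing to the assembled length support a double construct.

Join the contigs if reads or a sequenced PCR product connect them without vector. Otherwise, deposit them separately.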